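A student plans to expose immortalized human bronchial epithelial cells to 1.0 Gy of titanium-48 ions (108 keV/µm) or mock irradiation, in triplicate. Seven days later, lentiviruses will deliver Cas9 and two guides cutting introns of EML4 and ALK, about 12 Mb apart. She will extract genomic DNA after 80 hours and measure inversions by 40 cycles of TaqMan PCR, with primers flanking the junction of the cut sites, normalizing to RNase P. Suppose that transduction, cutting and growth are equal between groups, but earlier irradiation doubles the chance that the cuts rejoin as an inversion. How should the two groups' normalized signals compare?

Your student's signal begins when both sites on one chromosome are cut and the intervening segment rejoins backwards. Cuts can also reseal in the original orientation, delete the segment or join another chromosome, but those products generally won't place her inversion primers facing each other. Radiation alone is vanishingly unlikely to create this particular junction, so essentially all the signal depends on Cas9.

Some true inversions will be missed because end resection removes a primer site or an indel disrupts probe binding. Losing the same fraction in both groups leaves the ratio intact. Earlier irradiation could shift repair towards more resected junctions, but to erase a doubling it would have to halve the detectable fraction. Most Cas9 junctions are precise or carry small indels, and nothing here suggests a shift that large, especially if the primers and probe sit a little back from the join.

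The junction then has to persist until harvest. An inversion within one chromosome arm retains the centromere and is copied normally, and you have stipulated equal growth. Lentiviral expression takes up part of the 80 hours, so some cuts will be unmade or unrepaired, but both groups share that delay. Extraction recovers the short junction region much as it does RNase P, since the 12 Mb segment needn't stay intact. Scattered radiation-induced losses will barely change the population's average RNase P copy number.

Finally, TaqMan quantification uses the threshold crossing, so a plateau by cycle 40 doesn't compress the difference. She just needs enough template. As a rough illustration, 100 ng represents 15,000 cells, giving 150 junctions if 1% carry one.

The irradiated group should show about twice the normalized inversion signal of the mock group, corresponding to a junction-minus-RNase P ΔCt about one cycle lower.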